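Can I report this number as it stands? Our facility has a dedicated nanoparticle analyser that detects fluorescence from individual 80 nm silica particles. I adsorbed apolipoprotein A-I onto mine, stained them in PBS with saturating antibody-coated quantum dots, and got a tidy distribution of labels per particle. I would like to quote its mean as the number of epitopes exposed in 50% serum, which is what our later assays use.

You need to stain in serum first. Your instrument counts bound probes, and serum changes how many bind. With adsorbed coatings, 50% serum can leave just 5–20% of the buffer fluorescence, even when the soluble target is gone and the coating stays put. A loose outer protein layer is the suspected cause. Few targets have been examined, so measure your own ratio.

Deplete the serum of apolipoprotein A-I and verify that, because leftovers soak up probe. Prepare probe dilution series in PBS and 50% depleted serum, shake for an hour at 37 °C, and run them unwashed. Subtract background and compare plateaus, including dim particles in the mean. Make sure you could detect a twentyfold drop. On an ordinary cytometer you would deliberately crowd many particles into each event, but yours can stay in single-particle mode. Any dilution should use the matching medium.

Then swap the order. Try serum, wash, PBS stain to check retention, and PBS stain, wash, serum to check optics. If both look like PBS, the drop reflects obstructed binding. Quote the serum value.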